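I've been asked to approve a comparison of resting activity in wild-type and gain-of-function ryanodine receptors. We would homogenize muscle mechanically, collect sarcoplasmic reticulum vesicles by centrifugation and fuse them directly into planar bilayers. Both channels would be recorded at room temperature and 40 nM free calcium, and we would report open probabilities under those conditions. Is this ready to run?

A sensitized channel taken out of its cell makes me pause. Whatever keeps a protein soluble is present in such excess that weak interactions can change its shape. On cryo-EM grids in CHAPS with lipid, such a mutant can be mostly open while wild type stays closed, probably owing to the detergent. Predicting that takes stimulated recordings and a matched control.

But the detergent has to be there to act. These channels travel from native membrane to bilayer without ever being solubilized, and we aren't forecasting a structure. Resting recordings measure exactly what we intend to report, so I'll approve the plan, noting that both channels may open so rarely that we obtain only upper limits, which would not show that they behave alike.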